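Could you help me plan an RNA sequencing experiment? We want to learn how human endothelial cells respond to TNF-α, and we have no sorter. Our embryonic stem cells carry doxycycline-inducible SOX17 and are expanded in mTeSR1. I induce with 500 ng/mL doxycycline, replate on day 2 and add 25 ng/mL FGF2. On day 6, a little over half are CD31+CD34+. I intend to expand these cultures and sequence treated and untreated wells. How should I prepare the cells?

Sequencing these cultures would credit endothelium with responses that partly come from incompletely converted cells. Your doses are already adequate, so start with the medium used before induction. Cells maintained in mTeSR1 can stall near 60% purity, whereas adaptation to albumin-free E8 may bring them to about 90%. Extra FGF2 is unlikely to make up the difference.

First, move the stem cells into E8 for about three passages and bank them. Keep some in mTeSR1, because the evidence for this gain comes from one line and needs checking in yours.

Next, induce both cultures in Advanced DMEM/F12 with GlutaMAX, ascorbic acid and 500 ng/mL doxycycline for at least four to five days. Replate at lower density on day 2, and supply 25 ng/mL FGF2 from then until harvest. Compare CD31/CD34 co-staining and VE-cadherin on matching days from 5 to 8.

Finally, expand the purer preparation in EGM-2 with SB431542. Before collecting RNA, confirm that CD31 and VE-cadherin persist and that TNF-α induces ICAM1. Expect CD34 to fade as the cells mature.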